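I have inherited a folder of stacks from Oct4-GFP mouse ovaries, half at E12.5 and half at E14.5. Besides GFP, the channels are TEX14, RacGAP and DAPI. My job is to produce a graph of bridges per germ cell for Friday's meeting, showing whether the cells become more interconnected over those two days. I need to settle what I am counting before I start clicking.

Insisting on both antibodies feels safest, but TEX14 is a latecomer to bridges. I would discard something like half the E12.5 bridges and only a tenth at E14.5, manufacturing an upward slope.

So I will hide TEX14, mark every RacGAP ring that connects two GFP cells through the stack, and divide by the GFP cells in that volume. That goes on Friday's graph. Then I will revisit each mark for TEX14, patches included, and plot the positive fraction in a second panel called maturity. My expected losses are loosely supported, and that panel will check them.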